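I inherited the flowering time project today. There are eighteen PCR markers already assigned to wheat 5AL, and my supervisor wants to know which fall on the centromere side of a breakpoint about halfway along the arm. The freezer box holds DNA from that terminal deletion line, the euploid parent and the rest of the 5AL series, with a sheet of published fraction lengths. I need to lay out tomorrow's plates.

Above all, I must run at least two independent lines broken farther out, one just beyond my boundary. A marker counts as proximal only if these and the boundary line all retain it. A supposedly terminal deletion can keep a distal fragment that banding misses, as 4AL-13 does, so one positive is insufficient. If less deleted lines lack a marker that my boundary line has, I'll retest it and place it from those lines. I'll let the combined scores establish each line's content and the breakpoint order, treating the sheet as provisional.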